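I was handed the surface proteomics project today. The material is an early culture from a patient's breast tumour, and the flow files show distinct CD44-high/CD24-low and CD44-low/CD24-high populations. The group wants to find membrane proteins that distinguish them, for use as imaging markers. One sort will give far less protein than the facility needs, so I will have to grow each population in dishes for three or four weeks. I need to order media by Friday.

My instinct is mammosphere medium, but these cells will be attached. Under those conditions, transformed mammary stem-like cells can produce CD24-high epithelial offspring within two weeks while the non-stem fraction dies, leaving me one mixed sample. I'll start both in DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can preserve both for around a month. Reports vary between labs and mine are primary cells, so I'll first compare both fractions' viability, markers and morphology over 14 days in each medium.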